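A parasitologist would naturally assume that a generous dose of interferon gives the cleanest test of whether a kinase keeps defence proteins off parasite vacuoles. After all, the staining is bright. Yet the kinase's effect can vanish at that dose and appear only with faint induction, possibly because abundant protein swamps it. The stimulus that gives the handsomest signal may also make that signal hardest to inhibit.

**Exercise**

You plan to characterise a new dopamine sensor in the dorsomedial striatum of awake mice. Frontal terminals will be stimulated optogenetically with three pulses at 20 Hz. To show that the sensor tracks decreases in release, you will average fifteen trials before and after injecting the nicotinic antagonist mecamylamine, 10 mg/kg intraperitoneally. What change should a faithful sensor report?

**Solution**

This demonstration needs a limited inhibitor to prevail over an intense stimulus. Read terminal stimulation for interferon, the injected drug for the kinase, and dopamine for the vacuole's coat. You should suspect that release will scarcely fall, and that an accurate sensor could be rejected as reporting an artefact.

Little or no change is indeed the result to expect. This systemic dose strongly reduces dopamine evoked by a visual stimulus, but can leave the corticostriatal optogenetic response whole. Artificial drive may overpower a partial block, but this is untested, so don't borrow the parasitologist's remedy of simply weakening the stimulus.

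To reveal the nicotinic component, put the drug where you record. Implant an optofluid cannula, take a baseline, and infuse mecamylamine at 2 µg/µL and 0.06 µL/min for about ten minutes. Give the same mice saline on another day to account for fluid delivery and rundown. A faithful sensor should then show a drop of roughly 60% from baseline with the drug.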